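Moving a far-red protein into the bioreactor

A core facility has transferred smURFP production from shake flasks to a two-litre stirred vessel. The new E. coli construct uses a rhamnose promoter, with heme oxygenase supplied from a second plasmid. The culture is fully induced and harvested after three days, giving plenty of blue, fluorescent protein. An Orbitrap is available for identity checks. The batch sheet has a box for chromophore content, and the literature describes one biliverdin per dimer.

The harvested protein is the product of two separate processes, chain synthesis and biliverdin synthesis. Under strong induction the first probably outruns the second, so most chains can remain empty even in a bright batch. Gentler induction can fill both sites of a dimer. The literature figure therefore cannot go on the batch sheet.

Grow cultures at the usual rhamnose concentration and at one tenth of it. Analyse each purified sample by denaturing intact-protein LC-MS, summing across the elution of the empty (apo) chain and the loaded (holo) chain, which is about 583 Da heavier. Assuming similar ionization, the deconvoluted intensities give f = holo/(apo + holo). Report 2f chromophores per dimer, and choose the induction by loading as well as yield. Evidence across promoters is thin, so this construct needs its own titration.

To approach saturation, shake 40 µM weakly induced protein with 400 µM biliverdin in PBS with 10% fetal bovine serum for 24 hours at 37 °C. Repurify on nickel resin and confirm that the apo peak has shrunk.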